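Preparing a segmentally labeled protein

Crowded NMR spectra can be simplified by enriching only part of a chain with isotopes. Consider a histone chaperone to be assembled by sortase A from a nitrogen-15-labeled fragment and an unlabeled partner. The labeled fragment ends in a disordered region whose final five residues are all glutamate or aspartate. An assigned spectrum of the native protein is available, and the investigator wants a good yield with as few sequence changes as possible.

Separate the acidic residues from the recognition motif with a single glycine, and preserve the extra glycine that normally follows the motif. Direct fusion looks economical because a disordered chain is accessible, yet an adjacent acidic cluster can leave ligation unfinished after hours.

Spacer length trades fidelity against speed. One glycine can bring the reaction near completion in several hours, whereas a ten-residue glycine-serine spacer can do so in tens of minutes and suits fragments that degrade quickly.

A useful starting mixture contains 50 µM substrate and 10 µM heptamutant sortase at pH 6.8 in 50 mM NaCl, held at room temperature. The quoted times assume 10 mM triglycine, so run the pilot with the actual partner at its planned concentration. Record intact masses every half hour for four hours. Conversion equals P/(P + S + H), where the letters denote deconvoluted areas of product, substrate and hydrolyzed protein, each including its solvent adducts. End the reaction when product levels off.

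Because this guidance has been established for very few junctions, verify both the yield and the agreement of the product's amide signals with the native spectrum.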